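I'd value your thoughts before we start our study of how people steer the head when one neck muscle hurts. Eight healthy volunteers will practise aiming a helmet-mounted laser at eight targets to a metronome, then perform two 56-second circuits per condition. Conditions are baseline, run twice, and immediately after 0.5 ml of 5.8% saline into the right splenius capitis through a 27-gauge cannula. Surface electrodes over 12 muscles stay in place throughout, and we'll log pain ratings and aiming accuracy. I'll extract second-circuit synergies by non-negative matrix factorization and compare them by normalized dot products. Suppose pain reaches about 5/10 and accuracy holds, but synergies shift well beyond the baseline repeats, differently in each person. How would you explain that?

Synergy extraction was developed largely on limb muscles, and it relies on well-modulated signals, reasonably distinct channels and stable recording. Neck muscles are layered and only weakly active during aiming, so crosstalk and background activity could make the factors unstable. Here, however, eight directions provide varied activation, the electrodes stay put, and the repeated baseline measures that instability directly. Fixed crosstalk blurs which muscle changed, but cannot itself create a shift well beyond those repeats.

The injection is another candidate, since there is no isotonic condition. To explain the result, a fine cannula and 0.5 ml of fluid would have to disturb coordination substantially a minute or two later. That volume is small relative to splenius, and insertion discomfort usually fades quickly, whereas hypertonic saline pain is typically near its peak during the second circuit. Any electrical effect of the saline should be mostly confined to the nearest electrode. An isotonic injection would formally separate these effects, but they are unlikely to dominate.

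The likeliest explanation is that pain redistributes muscle activity while the task goal is preserved. The neck has many more muscles than aiming requires, so different combinations can produce the same laser path, and each person can find a different solution according to anatomy, habit and where it hurts. Provided that synergies are best-matched before comparison, the lower dot products indicate individual changes in coordination, although they do not prove that neural modules were rebuilt. Repeating the comparison without the right splenius channel would show how far the adjustment extends beyond the injected muscle.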